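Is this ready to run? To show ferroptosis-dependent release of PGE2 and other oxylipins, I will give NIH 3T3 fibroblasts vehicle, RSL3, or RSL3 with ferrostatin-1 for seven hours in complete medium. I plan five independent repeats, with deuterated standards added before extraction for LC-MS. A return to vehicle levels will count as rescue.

Uneven extraction is the obvious worry, and your internal standards cover it. Look instead at how one compound carries the entire causal claim. If it also damps another source of signal, you will mistake that loss for its advertised action. An inhibitor of amyloid cluster formation on fibrils misleads this way, by also disarming clusters that never came from fibrils.

Your other source is normal prostaglandin production, which ferrostatin-1 can reduce in healthy fibroblasts. Co-treated wells could match vehicle while sitting far above their proper baseline, making dependence look stronger than it is.

Add two conditions first. Run ferrostatin-1 alone, and claim rescue only if co-treatment over ferrostatin-1 alone is near one and clearly below RSL3 over vehicle. Also incubate complete medium without cells. Many of its oxylipins linger when dying cells stop consuming them, so RSL3 wells must exceed both that blank and vehicle before you report release.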